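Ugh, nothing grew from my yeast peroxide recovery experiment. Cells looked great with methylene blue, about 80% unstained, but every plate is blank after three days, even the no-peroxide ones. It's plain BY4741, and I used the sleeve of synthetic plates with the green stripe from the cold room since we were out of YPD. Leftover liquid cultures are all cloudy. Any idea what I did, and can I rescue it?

Those green-striped plates are probably dropout medium. BY4741 needs histidine, leucine, methionine and uracil, so omitting any one would blank even your controls. Leftover G418 or another selection drug would do the same.

1. Check the stripe code, then streak your untreated culture on a green plate and on YPD or synthetic complete. Growth only on the latter confirms it within two days.
2. If a nutrient is missing, try supplementing the original plates or replica plating onto YPD. Any colonies give only a qualitative answer after three days of starvation.
3. For survival numbers, repeat the exposure, since the cloudy cultures have regrown. Pour YPD (1% yeast extract, 2% each of peptone, glucose and agar) and plate several tenfold dilutions, because methylene blue can overestimate how many cells will form colonies.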